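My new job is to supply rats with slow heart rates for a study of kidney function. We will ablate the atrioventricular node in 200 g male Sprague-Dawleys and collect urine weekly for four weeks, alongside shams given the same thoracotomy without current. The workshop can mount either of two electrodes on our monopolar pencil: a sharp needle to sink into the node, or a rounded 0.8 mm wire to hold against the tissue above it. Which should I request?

Surgery itself might disturb the kidneys, but the shams will account for that. What separates my options is whether hot metal ends up inside a wall with blood behind it. Tissue that coagulates around an instrument clings to it, so retrieving the instrument can split the wall.

The needle looks more direct, yet each withdrawal would risk a fatal tear in the heart. I might lose much of the cohort in the first hour. Survivors that had bled could also have kidney injury from blood loss, which unpowered shams wouldn't reproduce, and I would blame it on the slow rate. Some groups get good results with needles, so this is a risk and not a certainty.

It is also a risk I needn't take, because a surface burn can produce lasting block in rats of this size. I'll request the rounded wire, about 3 cm long and polished smooth, and specify that nothing stouter be substituted. At 2 mm, a tip usually meets the aorta and the rat bleeds to death.

With the right auricle held back by a swab, I'll set the tip lightly between the fat pad and aorta, without touching the vessel, and coagulate for 5 seconds at 20 W. Before booking urine collections, I'll verify in a few rats that the field stays dry and that P waves remain dissociated from the escape rhythm at four weeks.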